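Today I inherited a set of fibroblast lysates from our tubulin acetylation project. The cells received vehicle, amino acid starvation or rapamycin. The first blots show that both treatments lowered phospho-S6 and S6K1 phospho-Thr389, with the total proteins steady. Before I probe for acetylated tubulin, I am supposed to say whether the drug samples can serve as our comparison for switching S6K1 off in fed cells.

Use the rapamycin samples as planned. I would hesitate with PF-4708671, which stops catalysis while driving Thr389 phosphorylation up, and so may remove the dephosphorylated S6K1 thought to support acetylation. Rapamycin acts upstream on mTORC1, and our blots already show Thr389 phosphorylation dropping as it does in starvation. That mismatch is absent here. I will measure acetylated over total α-tubulin, divide by the vehicle value, and report whatever I find as the effect of mTORC1 inhibition in fed cells.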